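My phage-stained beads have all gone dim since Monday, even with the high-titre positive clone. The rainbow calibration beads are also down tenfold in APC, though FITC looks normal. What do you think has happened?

The cytometer's red laser or APC detection path is the likely culprit. Rainbow beads don't depend on your staining, and normal FITC suggests the blue laser is fine.

1. Compare the APC voltage, configuration and filter with Monday's, and confirm the red laser is on and warmed up.
2. Prime, clear bubbles and rerun QC to check laser delay, since mistiming can spare FITC while cutting APC.
3. Check another red-excited channel, such as APC-Cy7. If it's also down, suspect laser power, alignment or delay. Otherwise, suspect the APC filter or detector.

If it persists, send the facility manager both rainbow files rather than raising the voltage. Keep your samples cold and dark, as they're probably fine, and use another cytometer or stain fresh beads with PE.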